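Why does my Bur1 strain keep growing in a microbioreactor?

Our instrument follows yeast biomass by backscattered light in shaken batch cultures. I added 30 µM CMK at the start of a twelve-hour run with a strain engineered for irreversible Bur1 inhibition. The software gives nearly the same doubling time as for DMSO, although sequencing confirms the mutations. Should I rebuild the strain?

Try plates first. In liquid, inhibition can start wearing off within one cell cycle, so your software may be fitting recovered cells. Agar can maintain the block for days.

Spot serial dilutions of mutant and parent on 10 µM CMK and DMSO plates, then allow two to three days at 30°C. A working mutant grows poorly only on CMK, which should spare the parent.

In the reactor, measure substrate phosphorylation at 15 minutes, or redose every 20–30 minutes. Results vary between labs, so verify the duration by immunoblot.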